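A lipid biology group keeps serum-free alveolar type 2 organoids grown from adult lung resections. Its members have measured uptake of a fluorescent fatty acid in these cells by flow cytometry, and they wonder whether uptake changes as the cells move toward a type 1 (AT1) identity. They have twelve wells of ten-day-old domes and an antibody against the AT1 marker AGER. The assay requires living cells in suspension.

**1. How do the uptake values arise, and what could distort them?**

Each comes from a cell that was differentiated, digested free and then labelled. The standard differentiation removes Wnt activators and growth factors while inhibiting LATS. Markers rise strongly, but adult organoids can turn compact and vacuolated and break apart only with damage. Altered uptake might then reflect injury.

**2. How should the group prepare its cells?**

It should leave the expansion medium complete, including CHIR99021, and add the LATS inhibitor, because AGER appears without any withdrawal. A starting regimen is 10 µM TRULI for a week, with feeds every two to three days. Digestion in TrypLE at 37°C can still take half an hour, with pipetting and inspection every four minutes until most cells are single.

**3. What must be checked before interpretation?**

Type 2 cells persist, so AT1-like cells must be identified by AGER, and most will be transitional. The viability benefit is unquantified. The group should count live AGER-positive singlets from spare domes and compare with stained intact organoids to detect selective losses.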